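With AMOEBA parameters from Poltype2 and grid-based distributed multipole analysis, glucose's hydration free energy comes out about 4–6 kcal/mol less negative than the commonly used reference of −25.5 when the hydroxyl oxygen quadrupoles are scaled to 0.6–0.7. Poltype2's default is 0.7, reportedly derived from small alcohols. Scaling weakens the hydroxyls' interactions with water, costing about 5–7 kcal/mol of favourable hydration relative to full quadrupoles.

For dilute glucose parameterized this way, keep the oxygen quadrupoles at 100% of their gas-phase values. This brings the hydration free energy to about 1 kcal/mol from the reference. The choice depends on that reference, however: another derivation gives about −18, which would favour scaling.

Why the scaled models miss the reference is unproven. The correction might transfer poorly from small alcohols to glucose, or full quadrupoles might offset an error in this workflow's multipoles or van der Waals terms.

Full quadrupoles have a cost in concentrated solutions. Both 0.7 and 1.0 give realistic diffusion up to 0.5 mol/kg, but at 4 mol/kg glucose diffuses about five times too slowly at 1.0, against about 2.5 times at 0.7. Above 0.5 mol/kg, compare diffusion with experiment before trusting either.

Full quadrupoles also make the hydrogen bonds that glucose donates to water last longer. The lifetimes match an ab initio estimate for β-glucose but exceed the one for α-glucose, which may be undersampled.

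In α and β 1→4 glucose chains of 2–10 units, full quadrupoles make hydration more favourable than 0.7 does, by about 3 kcal/mol per added residue. This brings cellobiose close to experiment, though accuracy for the other chains is unproven. Full quadrupoles also increase hydrogen bonding within the chains and narrow their range of conformations. Neither scaling reproduces NMR estimates of the α1→4 glycosidic torsions. For other sugars, linkages or multipole schemes, run both and choose against independent data.

To check your own setup, confirm which scaling your parameter file contains, then compute β-glucose's hydration free energy at 0.7 and 1.0 with everything else fixed. If 0.7 already gives about −25 kcal/mol, or 1.0 overshoots the reference by several kcal/mol, keep 0.7. If you get about −20.5 and −26 respectively, use 1.0 for dilute work.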